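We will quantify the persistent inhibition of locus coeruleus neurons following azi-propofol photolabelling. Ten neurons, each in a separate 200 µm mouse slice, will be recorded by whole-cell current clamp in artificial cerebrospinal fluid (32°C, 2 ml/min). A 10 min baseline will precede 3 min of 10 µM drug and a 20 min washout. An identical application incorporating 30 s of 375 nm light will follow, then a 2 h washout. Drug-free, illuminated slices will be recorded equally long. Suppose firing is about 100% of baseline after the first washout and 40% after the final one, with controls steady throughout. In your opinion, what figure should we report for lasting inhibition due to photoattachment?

Report about 60% lasting inhibition, meaning that firing remains at 40% of baseline after two hours of washout. Calculate it for each neuron against its own baseline, and give the mean and confidence interval for the ten cells.

Nothing needs subtracting from that figure. Firing returned to about 100% after drug without light, so reversible drug action leaves no measurable residue. The illuminated, drug-free slices stayed steady for the same duration, which accounts for both the 375 nm exposure and rundown during a long whole-cell recording.

Light always accompanies the second application, so it is fair to ask whether a second dose alone could do this. That would require a three-minute exposure that reversed completely within 20 minutes to leave, on repetition, a 60% deficit after six times as much washing. The compound is lipophilic and some may linger in the tissue, but whatever remained from the first dose was too little to affect firing. Two equal doses could at most roughly double the load, and the thin slice is then washed with about 240 ml of fresh solution. Nor is there a good reason to expect one brief, fully reversible exposure to sensitise these cells so strongly for hours. Covalent attachment, by contrast, is just what an illuminated diazirine should produce, and it readily explains resistance to washout.

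The design therefore supports attributing the roughly 60% persistent reduction to photoattachment.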